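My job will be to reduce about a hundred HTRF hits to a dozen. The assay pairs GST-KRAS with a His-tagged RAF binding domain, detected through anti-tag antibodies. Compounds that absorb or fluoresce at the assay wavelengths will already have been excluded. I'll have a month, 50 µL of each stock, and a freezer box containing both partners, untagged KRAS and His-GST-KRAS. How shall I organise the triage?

Coloured and fluorescent compounds come to mind first, but they will be gone before I start. For the remaining artefacts, the easy move is to see what inhibits the protein with both tags. Yet that would put my target on both sides of the comparison. If the experiment and the control each offer the same pocket, a compound that fills it may register in each, and look nonspecific for that very reason.

Here I could lose KRAS binders while keeping compounds that never touch KRAS. Nor can I argue the risk away from tag spacing within one molecule: GST dimerises, and ligands may affect signal passing between molecules, although nobody should treat that as settled.

I won't accept inhibition of His-GST-KRAS alone as showing an artefact. The box lacks a tag-only protein, so I'll order His-GST and keep those hits provisionally. Once His-GST-KRAS is titrated to the primary signal, both controls will run at that concentration, sharing antibodies and buffer. After dose responses in all three assays, I'll remove whatever inhibits His-GST at about its primary potency. Compounds that spare it will go to thermophoresis with the untagged KRAS, including those flat in both controls, before I pick the dozen.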